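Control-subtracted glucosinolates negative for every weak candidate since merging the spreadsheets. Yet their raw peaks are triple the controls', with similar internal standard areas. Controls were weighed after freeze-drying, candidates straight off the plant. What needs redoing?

Probably only the calculation needs redoing. Your controls are expressed per gram of dry weight and your candidates per gram of fresh weight. Leaves are roughly 90% water, so this inflates the controls about tenfold relative to the candidates, enough to turn a threefold excess negative.

Go back to the peak areas, divide by the internal standard, and put everything on one weight basis before comparing. Use the controls' fresh weights if you recorded them. Otherwise, weigh five or six comparable infiltrated leaf samples before and after freeze-drying, and multiply the control concentrations by the dry-to-fresh ratio. For example, 10 nmol per gram dry weight becomes 1 nmol per gram fresh weight at a ratio of 0.1. If you harvested equal numbers of discs and extracted them completely, you can simply compare per disc.

Try one candidate and its control by hand first, checking the units and amount of internal standard added. The tripled peaks only indicate higher production if equivalent amounts of tissue were extracted.

Fresh and freeze-dried tissue can also differ in extraction efficiency and myrosinase losses, so repeat any borderline candidates, or those you intend to publish, beside identically processed controls. Add a weight-basis column to the merged sheet and recalculate the strong candidates too, since the same subtraction will have understated them.

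If the candidates are CYP79s, report unsubtracted values beside the controls. An active CYP79 can suppress the host's background, so subtraction may understate weak production even with matching units. In any repeat, include an active CYP79 that does not use the amino acid concerned to see whether the background falls.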